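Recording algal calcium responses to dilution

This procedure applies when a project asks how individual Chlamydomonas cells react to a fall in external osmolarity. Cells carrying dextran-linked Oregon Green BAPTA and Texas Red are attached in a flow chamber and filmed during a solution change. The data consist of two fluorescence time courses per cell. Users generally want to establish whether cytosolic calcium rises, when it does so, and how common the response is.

1. Confirm that the strain has a wall, as this choice can decide whether you see anything. Losing the wall does not make cells generally more osmosensitive. Such mutants may react readily to salt yet ignore a dilution that excites most walled cells.
2. Include a walled control whenever a wall-deficient strain is unavoidable. Few strains have been examined, and the wall itself is not proven responsible.
3. Replace the buffer abruptly with 50 µM CaCl₂ in deionized water. Modest osmotic steps are unlikely to trigger spikes.
4. Film for at least a minute at 3-5 frames per second. Brief spikes typically start after about a quarter of a minute.
5. Compute R as green divided by red, excluding flagella because they spike independently. Apply Savitzky-Golay smoothing (window 5, order 2), then estimate R₀ by asymmetric least squares to follow drift.
6. Require R/R₀ > 1.03 in at least two successive frames, and measure false positives without stimulation. Most genuine events fall below a 10% threshold.
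7. If none of n cells responds, quote a 95% upper limit near 3/n, since a responsive minority could have been missed.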